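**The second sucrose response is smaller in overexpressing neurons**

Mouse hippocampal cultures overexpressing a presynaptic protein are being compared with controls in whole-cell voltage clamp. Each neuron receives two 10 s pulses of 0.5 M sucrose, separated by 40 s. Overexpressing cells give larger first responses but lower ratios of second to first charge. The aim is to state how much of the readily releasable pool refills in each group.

**Possible cause:** The first pulse may leave access resistance about twice as high for the second. The resulting loss of driving force mimics poor refilling, especially in cells with larger currents. Support for the twofold figure is narrow, so check it on your rig.

**Check:** About 100 ms before each pulse, hyperpolarize by 5 mV. Access resistance equals that step divided by the peak capacitive current. Tabulate both resistances and their ratio by group, then see whether recovery declines as first peak × resistance rise increases.

**Remedy:** Compensate where stable, and set exclusion limits in advance. If voltage errors are appreciable, test their influence by converting current magnitudes pointwise to I/(1 − IR/V), with R the uncompensated resistance and V the driving force. Do this before subtracting the steady state and integrating. If recovery tracks the error, reduce currents with a partial dose of a slowly dissociating antagonist and see whether the ratio rises.

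**Reporting:** Present uncorrected ratios as relative recovery at 40 s. Because these groups differ in amplitude, even matching resistance changes will not fully cancel.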